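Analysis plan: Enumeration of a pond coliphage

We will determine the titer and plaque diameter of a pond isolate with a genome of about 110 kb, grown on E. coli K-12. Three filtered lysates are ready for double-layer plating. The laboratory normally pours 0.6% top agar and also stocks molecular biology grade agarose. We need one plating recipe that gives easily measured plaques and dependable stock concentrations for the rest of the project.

A titer taken straight from 0.6% overlays could be severalfold too low. Substituting dilute agarose could also lose plaques, and leave them half as wide as in equally dilute agar, or smaller. We will therefore start with 0.3% ordinary agar. Because phages may differ, we will plate shared dilutions in 0.2%, 0.3% and 0.5% agar, in duplicate, on three independent occasions. We will adopt 0.3% if its log titer is level with that at 0.2%. If counts are still climbing, we will use the softest workable overlay and report that no plateau was established.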